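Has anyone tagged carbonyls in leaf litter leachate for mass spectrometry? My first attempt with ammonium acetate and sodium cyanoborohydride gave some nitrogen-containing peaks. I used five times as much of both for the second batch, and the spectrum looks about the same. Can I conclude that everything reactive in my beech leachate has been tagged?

No. Your doses could sit on opposite sides of a peak, because excess reagent can suppress labeling of natural organic matter until it resembles an underdose. This is unexplained and may differ for leachate, so test it. Calculate millimoles of oxygen as milligrams × oxygen fraction / 16. Try 2/0.4, 10/2 and 50/10 equivalents of ammonium acetate/cyanoborohydride alongside reagent-free controls. Keep the dose that maximizes both nitrogen-containing signal and extracted nitrogen. Even that will leave carbonyls untagged. For further conversion, stir longer and accept lower carbon recovery.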